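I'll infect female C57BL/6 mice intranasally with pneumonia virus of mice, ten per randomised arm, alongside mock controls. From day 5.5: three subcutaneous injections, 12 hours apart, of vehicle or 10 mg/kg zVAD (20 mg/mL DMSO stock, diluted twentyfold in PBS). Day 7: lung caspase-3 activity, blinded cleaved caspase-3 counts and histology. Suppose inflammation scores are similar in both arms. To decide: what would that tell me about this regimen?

Let's line up what differs between the arms. The working solution is 1 mg/mL in 5% DMSO, so we inject about 0.2 mL into a 20 g mouse. With vehicle made the same way, solvent, fluid and handling are shared. DMSO can dampen inflammation, but to hide a drug effect it would have to remove much of the response. That is unlikely at roughly 10 µL per injection, and comparing infected vehicle mice with mocks will show whether substantial inflammation remains.

Next we ask whether the caspase readouts mean the same thing in both arms. Only treated lungs contain inhibitor, so leftover drug could suppress activity after homogenisation, an error that wouldn't cancel. However, we harvest about 12 hours after the last dose of a short-lived compound and then dilute the tissue, so this should be small. Assuming the usual fluoromethyl ketone, enzyme inhibited in the animal stays inhibited in the lysate. Antibody staining measures something different, because cleaved caspase-3 can be inhibited and still stain. Lower activity with unchanged counts would therefore be compatible with the drug reaching its target.

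Finally, could the score hide a difference? By day 5.5 inflammation is under way, and cells already recruited contribute to both arms. That limits what late treatment can achieve, but it is part of the regimen we are testing. It would only mislead us if scores crowded the top of the scale, which we can see directly.

So similar scores would tell us that these three doses, started on day 5.5, did not detectably change histological lung inflammation at day 7, within the confidence interval. If caspase activity fell, we can add that inflammation persisted despite that degree of inhibition. If neither caspase measure fell, we have not shown lasting target inhibition. Neither outcome would establish that apoptosis is irrelevant, or that earlier or more sustained dosing would fail.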